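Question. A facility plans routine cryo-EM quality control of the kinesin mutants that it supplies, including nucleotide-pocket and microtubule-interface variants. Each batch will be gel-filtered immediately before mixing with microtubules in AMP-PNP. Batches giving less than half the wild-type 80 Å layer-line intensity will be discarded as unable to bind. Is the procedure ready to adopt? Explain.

Model answer. Aggregates from storage are a minor concern, given the fresh gel filtration. The weakness is that material is condemned for lacking one indirect sign of function. If producing that sign takes something that the function itself doesn't, working material fails. Foamy virus reporters illustrate this: they light up only when the viral activator Tas is working, and so overlook many infected cells.

Attachment here is equivalent to infection, and rigid positioning to Tas activity. These mutations could alter rigidity while sparing attachment. Sound batches would then be discarded, and their replacements would fail for the same reason.

The procedure is not ready, because the layer line measures order together with occupancy. The facility should image bare and saturated wild-type controls, average segments in real space without choosing decorated ones, and integrate motor density over a band broad enough to include blurred heads. Peak height is unsuitable, since disorder lowers that too. A batch with strong density and a weak line is disordered but passes. Rejection should require low density, with doubtful cases checked by co-sedimentation in the same buffer and nucleotide, alongside a microtubule-free control.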